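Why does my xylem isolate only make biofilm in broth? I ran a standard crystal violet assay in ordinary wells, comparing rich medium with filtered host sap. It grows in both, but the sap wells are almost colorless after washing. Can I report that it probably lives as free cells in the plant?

That report could mistake an unsuitable surface for an inability to form biofilm. You supplied the vessel's fluid but omitted its cellulose-rich wall.

Before adding cells or time, cover glass with 20 mg/mL carboxymethyl cellulose–dopamine conjugate, adding 20 µL of 1 M NaOH per mL. Leave overnight at 37°C and rinse. Repeat your assay beside bare glass, with cell-free blanks for each, and image the stained area. Coverage in sap may rise severalfold. This rests on little evidence, and none for coated PVC, so your own side-by-side check matters.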